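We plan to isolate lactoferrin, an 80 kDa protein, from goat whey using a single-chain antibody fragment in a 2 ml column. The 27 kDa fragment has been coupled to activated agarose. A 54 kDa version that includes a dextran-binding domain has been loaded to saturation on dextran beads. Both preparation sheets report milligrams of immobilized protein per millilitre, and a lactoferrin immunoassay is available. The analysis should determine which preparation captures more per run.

The fusion weighs twice as much as the plain fragment, so equal milligram loadings would mean half as many binding sites. Anchored ligands can also saturate dextran at low density. Amine coupling can consequently capture about double the target per millilitre while wasting more of its sites, so orientation alone will not decide our choice.

We will divide each loading by 27 or 54, as appropriate, and multiply by 1,000 to obtain nmol per ml of settled resin. Resins will be ranked by this density times lactoferrin molecules bound per fragment, provisionally 0.5 when coupled and 0.75 when anchored. Multiplying by 0.08 converts the product to mg/ml. Running the dextran half saturated would halve its value.

Those efficiencies and the twofold gap derive from limited experience with streptavidin and may not transfer. We will therefore overload both columns for 30 minutes, calculate binding as input minus flow-through and washes, and assay the eluates. The better resin will be loaded to 80% of its measured capacity.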